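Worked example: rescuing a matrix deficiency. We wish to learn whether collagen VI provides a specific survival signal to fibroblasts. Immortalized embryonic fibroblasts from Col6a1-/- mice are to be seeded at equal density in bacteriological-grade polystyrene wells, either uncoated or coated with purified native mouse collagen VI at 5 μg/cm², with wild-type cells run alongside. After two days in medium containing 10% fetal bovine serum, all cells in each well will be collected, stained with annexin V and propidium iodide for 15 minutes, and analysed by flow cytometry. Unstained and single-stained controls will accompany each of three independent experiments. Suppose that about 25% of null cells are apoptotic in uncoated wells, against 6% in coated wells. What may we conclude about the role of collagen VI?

First consider what the cells encounter in each well. Bacteriological polystyrene is hydrophobic and supports fibroblast attachment poorly, even in serum. Cells in uncoated wells will tend to stay rounded or float in clumps, and fibroblasts denied anchorage can undergo apoptosis, called anoikis. Because all cells are collected, these deaths are counted. In coated wells, the cells can attach and spread.

The coating therefore supplies both collagen VI and a surface to grip. Fibronectin or collagen I might produce the same fall from 25% to 6%. The wild-type cells do not settle the matter: they face the same poor surface, and any advantage from their own collagen VI could also reflect attachment.

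To test specificity, compare collagen VI with those other coatings and with tissue-culture plastic, checking that spreading is similar. Extra protection by collagen VI among equally well attached cells would support a specific signal.

We may conclude that the coating reduces apoptosis on poorly adhesive plastic, but we cannot conclude that collagen VI provides a specific survival signal.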